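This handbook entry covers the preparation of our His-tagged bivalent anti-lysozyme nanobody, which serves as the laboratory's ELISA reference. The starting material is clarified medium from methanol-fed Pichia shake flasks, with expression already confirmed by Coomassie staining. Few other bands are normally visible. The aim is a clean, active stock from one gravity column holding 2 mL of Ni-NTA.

A single band does not establish cleanliness here. Yellow pigment from the culture can cling to the nanobody through imidazole and high-salt washes. Prepare all column solutions in 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Dialyze the medium against PBS before loading, to improve capture.
2. Apply 40 mL (20 column volumes) of 20 mM imidazole to remove weakly bound proteins.
3. **Apply 40 mL of 1% lauryldimethylamine N-oxide (LDAO).** This strips the pigment while the nanobody stays bound. Triton X-100 is ineffective.
4. Apply 60 mL (30 column volumes) of buffer alone to flush out detergent.
5. Recover the nanobody with 300 mM imidazole.
6. Scan against elution buffer. Pigment peaks broadly around 400 nm, so require no absorbance at 350–500 nm.

Support for this procedure is narrow. For each new construct, compare small treated and untreated preparations for activity and concentration-matched spectra, and check the detergent wash for protein by SDS-PAGE. Omit LDAO if the untreated sample lacks pigment. Measure leftover LDAO before any detergent-sensitive use.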